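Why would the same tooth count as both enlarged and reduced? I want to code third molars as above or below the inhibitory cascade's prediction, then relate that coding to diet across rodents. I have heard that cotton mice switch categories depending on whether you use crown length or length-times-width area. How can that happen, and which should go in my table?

They do switch, and the pattern appears at several localities. Their third molars average roughly a tenth over prediction by length, and under it by somewhat less than a tenth by area.

The arithmetic allows this because an area ratio equals a length ratio multiplied by a width ratio. Width need not change along the row as length does, so including it can shift the observed and predicted values by different amounts. That does not identify a developmental cause or tell you which measure is better, and the latter is still unsettled.

Take maximum length and width from all three molars in complete rows. On the same individuals, test M3/M1 = 2(M2/M1) − 1 separately for lengths and areas, and record each direction. Do this for your other rodents too, since the reversal has not been demonstrated in them and agreement cannot be assumed.

A single "enlarged or reduced" column would build your choice of measure into the diet result. Give each species two columns, and run the diet analysis on each.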